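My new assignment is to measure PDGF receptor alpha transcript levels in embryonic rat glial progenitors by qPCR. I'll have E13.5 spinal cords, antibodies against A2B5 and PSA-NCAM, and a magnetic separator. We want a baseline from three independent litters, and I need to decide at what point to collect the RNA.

Most people would sort for A2B5+/PSA-NCAM− cells and lyse them that afternoon. Is there any reason I shouldn't? That approach fails in embryonic rat dorsal telencephalon, where some neurons also display A2B5 and make up most of the sorted fraction. Those preparations need seven days in bFGF on fibronectin/laminin, with two passages, before they count as glial progenitors.

My tissue is spinal cord, though, where this sort is the established way to obtain glial progenitors. I'll sort each litter separately and extract its RNA on the day of dissection.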